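Dear colleague,

Anyone mapping RNA cuts would assume that a sequencing peak marks the cut. Yet libraries that accept only monophosphate ends cannot see hydroxyl ones. In a Bacillus mutant, these appear only after trimming, two nucleotides out of place. Whenever detection has an entry requirement, events that fail it get overlooked or mislabelled.

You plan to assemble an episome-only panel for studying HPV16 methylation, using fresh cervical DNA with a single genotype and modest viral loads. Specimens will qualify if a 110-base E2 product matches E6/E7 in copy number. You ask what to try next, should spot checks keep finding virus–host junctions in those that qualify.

I wouldn't start by tightening the cutoff. Your screen has its own entry requirement, which is that the disruption must touch those 110 bases. A genome opened in L2 is your hydroxyl end: real, but unrecorded. You would attribute its methylation to episomes.

Because only an interrupted amplicon loses signal, rescreen with five tiles of 1–2 kb covering E1, E2, E4/E5, L2 and L1, leaving as little between them as possible. Calibrate each separately, and admit a specimen only if every tile exceeds 0.9 relative to E6/E7, provided intact controls manage that. Label these “presumed episomal” and keep the spot checks, since full-length tandem integrants can still pass.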